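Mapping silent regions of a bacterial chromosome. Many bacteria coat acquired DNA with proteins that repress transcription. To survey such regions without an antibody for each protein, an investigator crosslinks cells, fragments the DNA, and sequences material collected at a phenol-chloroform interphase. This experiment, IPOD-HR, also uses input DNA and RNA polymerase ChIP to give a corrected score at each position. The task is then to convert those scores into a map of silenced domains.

The score reflects recovery, and binding can either raise or lower it. H-NS domains are positive in *Escherichia coli*, yet AT-rich regions overlapping H-NS are often negative in *Vibrio cholerae*. The complexes probably partition elsewhere, although this is unproven. Searching only for peaks can therefore overlook much of a silencer's territory.

Analyze the robust z-scores twice, once as they stand and once multiplied by −1. In each pass, smooth over 256 bp and 512 bp and compute the former track's 90th percentile anew. A domain begins where the latter track's median exceeds that value over at least 1,024 bp. It continues until the median drops below the value or the signal reaches zero.

A true negative domain is depleted against input even before polymerase is subtracted. A trough that appears only afterward may simply mark strong transcription. Domains of either sign also need low expression, reproducibility, and adequate unique input coverage.

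Keep the classes apart, and use known silenced islands, base composition, and mobile elements to establish the silencer's likely sign for each organism and protocol.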